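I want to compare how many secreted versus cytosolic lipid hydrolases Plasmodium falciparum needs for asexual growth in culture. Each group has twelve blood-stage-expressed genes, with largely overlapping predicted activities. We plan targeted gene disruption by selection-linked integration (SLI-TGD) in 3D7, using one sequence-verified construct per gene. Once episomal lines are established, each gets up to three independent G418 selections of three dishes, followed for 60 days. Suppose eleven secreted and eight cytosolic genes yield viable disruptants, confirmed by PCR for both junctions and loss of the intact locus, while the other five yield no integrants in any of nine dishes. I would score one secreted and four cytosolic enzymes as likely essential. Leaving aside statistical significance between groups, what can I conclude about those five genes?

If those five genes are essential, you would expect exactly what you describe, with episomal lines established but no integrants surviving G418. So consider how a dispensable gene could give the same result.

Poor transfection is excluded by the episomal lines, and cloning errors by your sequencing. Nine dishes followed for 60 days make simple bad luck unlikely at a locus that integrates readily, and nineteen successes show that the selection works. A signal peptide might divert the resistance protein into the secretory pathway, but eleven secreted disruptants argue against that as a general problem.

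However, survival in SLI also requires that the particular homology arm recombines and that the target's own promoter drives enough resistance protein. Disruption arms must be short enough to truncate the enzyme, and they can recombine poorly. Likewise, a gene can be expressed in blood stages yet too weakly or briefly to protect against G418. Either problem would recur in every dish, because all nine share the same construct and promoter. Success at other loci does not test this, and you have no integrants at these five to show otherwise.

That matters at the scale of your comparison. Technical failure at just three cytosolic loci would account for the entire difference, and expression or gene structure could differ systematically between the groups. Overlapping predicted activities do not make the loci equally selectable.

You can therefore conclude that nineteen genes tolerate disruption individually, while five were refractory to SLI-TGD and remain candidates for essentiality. What evidence would let you move one of them into the essential column? Recovering integrants with a construct that preserves the gene would show that the locus can be targeted and selected. But that construct makes a different protein, so the disruption could still have failed because its truncated fusion was toxic or poorly expressed, or because the mutant grew too slowly to emerge. Those alternatives deserve weight here. With largely overlapping activities, few of these enzymes may be individually required, so even occasional technical failures could outnumber the truly essential genes.

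You need to start with living parasites, remove the function and watch what happens. Make a DiCre line for each of the five, with loxP sites flanking the catalytic region. Confirm excision by PCR after adding rapamycin, and follow growth beside mock-treated cultures for about four cycles. Count a gene as essential only if verified loss stops proliferation. If the parasites keep multiplying, call it dispensable in culture and report any slowing separately.

Until then, list all five as undetermined, with no integrants recovered, and leave them out of any count of essential enzymes. Most or all of them could be dispensable.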